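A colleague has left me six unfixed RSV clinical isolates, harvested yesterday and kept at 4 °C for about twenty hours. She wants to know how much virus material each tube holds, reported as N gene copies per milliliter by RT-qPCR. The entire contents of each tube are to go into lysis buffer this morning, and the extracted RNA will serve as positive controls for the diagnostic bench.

Does the night in the refrigerator matter? It would if these virions had to infect cells or display prefusion F. Many clinical isolates keep those properties less well at 4 °C than at 20 °C, and for such work I would hold an untested one briefly at 20 °C.

Here everything is being lysed for an RNA measurement. The primers detect their target whatever shape F has taken and whether or not the particle is infectious. Overnight refrigeration is ordinary handling for this purpose, so I can proceed.

I will lyse the samples, add the internal control and extract them alongside a blank. Then I will run duplicate reactions with quantified RNA standards and no-template controls. Once the controls pass, I will read copies per reaction from the standard curve, multiply by elution volume over template volume, and divide by the milliliters of sample extracted.

I will report N gene copies per milliliter and freeze the RNA in aliquots at −80 °C. No fresh harvest is needed.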